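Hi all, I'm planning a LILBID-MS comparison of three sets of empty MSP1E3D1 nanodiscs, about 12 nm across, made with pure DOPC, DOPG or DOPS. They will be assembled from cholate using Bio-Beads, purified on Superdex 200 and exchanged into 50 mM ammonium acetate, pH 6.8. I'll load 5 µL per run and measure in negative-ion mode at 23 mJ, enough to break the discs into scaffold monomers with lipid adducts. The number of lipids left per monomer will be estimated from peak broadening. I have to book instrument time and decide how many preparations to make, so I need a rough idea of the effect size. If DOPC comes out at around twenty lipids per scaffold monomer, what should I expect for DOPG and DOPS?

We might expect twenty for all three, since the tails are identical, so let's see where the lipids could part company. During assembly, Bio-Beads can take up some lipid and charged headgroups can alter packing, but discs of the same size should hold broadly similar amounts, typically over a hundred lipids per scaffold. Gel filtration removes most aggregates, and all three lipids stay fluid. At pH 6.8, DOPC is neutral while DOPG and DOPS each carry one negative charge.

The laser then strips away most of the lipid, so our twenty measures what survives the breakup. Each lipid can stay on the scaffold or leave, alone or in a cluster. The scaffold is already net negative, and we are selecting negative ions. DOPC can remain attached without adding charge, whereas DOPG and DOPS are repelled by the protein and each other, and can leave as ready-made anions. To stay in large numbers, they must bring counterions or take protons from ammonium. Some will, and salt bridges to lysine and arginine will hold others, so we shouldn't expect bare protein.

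We now have repulsion pushing the count down and local bonds pushing it up, with no size for either. One thing we can check is the charge. LILBID ions usually carry only a few net charges, so any sizeable load of anionic lipid would have to be mostly neutralised, and the ammonium acetate offers ample means. Repulsion need not strip the scaffold, but that still doesn't give us a count.

Only measurement settles this, and the limited data on such discs indicate that the headgroup makes almost no difference among these three dioleoyl lipids. The anionic ones are neither lost more readily nor held more tightly to any useful degree. That applies to empty discs in negative mode, and I wouldn't carry it over to other tails or ionisation methods.

My forecast is therefore about twenty for DOPG and twenty for DOPS, with gaps of a lipid or two at most. I would make three independent preparations of each and book for a comparison that will probably end in a tie. Since peak width measures the spread of adduct numbers, we should check it against the resolved adduct peaks in the first session, and treat small gaps as ties unless the replicates clearly separate them.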